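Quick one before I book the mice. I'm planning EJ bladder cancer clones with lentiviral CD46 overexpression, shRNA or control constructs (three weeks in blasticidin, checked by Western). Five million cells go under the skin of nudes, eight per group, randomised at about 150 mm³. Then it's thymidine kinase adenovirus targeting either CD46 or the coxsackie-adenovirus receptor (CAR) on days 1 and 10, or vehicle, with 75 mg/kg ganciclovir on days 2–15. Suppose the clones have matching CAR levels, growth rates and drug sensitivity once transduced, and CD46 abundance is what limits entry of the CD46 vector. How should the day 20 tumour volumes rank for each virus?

Your calipers will respond to total bulk, meaning live tumour cells plus stroma, fluid and dead tissue. With growth rates and drug sensitivity matched, the main thing left to separate the clones is how many cells receive thymidine kinase. Debris and swelling could blur that, but day 20 is ten days after the last injection and five after the last ganciclovir, so differences in surviving cells should have had time to show.

The likeliest way to hide a real difference is saturation. Activated ganciclovir passes to neighbouring cells, so if control tumours were almost eradicated, extra CD46 could add little. That would take very effective coverage, whereas two injections into a 150 mm³ tumour usually spread unevenly. With entry limited by CD46, I would expect at most some narrowing of the gap between overexpressers and controls.

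Something else could also shrink the tumours, since adenovirus provokes innate inflammation and nude mice retain NK cells and macrophages. To create a false ranking, though, that response would have to differ substantially between clones, and it would probably show with the CAR virus too. If CD46 made no difference to delivery, you would see similar shrinkage across all three clones with each virus, so your design can tell the two outcomes apart.

With the CD46-targeted virus, expect the overexpressing tumours to be smallest, controls intermediate and knockdowns largest. The knockdowns will probably still be somewhat smaller than vehicle tumours, because shRNA leaves some receptor. With the CAR-targeted virus, all three should be about equal and smaller than vehicle, and the vehicle groups should match one another. Your assumptions don't fix which virus wins in the control clone, but the CD46 virus should compare best in the overexpressers and worst in the knockdowns. I see nothing here to delay booking the mice.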